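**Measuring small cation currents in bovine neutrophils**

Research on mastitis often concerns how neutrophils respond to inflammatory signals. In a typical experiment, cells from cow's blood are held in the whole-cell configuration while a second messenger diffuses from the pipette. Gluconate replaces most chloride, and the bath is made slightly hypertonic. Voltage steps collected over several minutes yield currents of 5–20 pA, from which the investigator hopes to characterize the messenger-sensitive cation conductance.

Include an anion channel blocker before break-in and maintain it throughout the experiment. Begin with 100 µM NPPB; 10–20 µM DCPIB is an alternative. Either may affect cation channels, so establish that the conductance under study tolerates it.

The reason is that mouse and human neutrophils develop their volume-regulated anion current simply through being dialyzed. Swelling is unnecessary. Gluconate is roughly one-sixth as permeant as chloride, so substitution leaves a slowly rising outward current that can pass for a messenger response. Bovine cells may differ, and pilot recordings should settle how much protection they need.

Follow pilot cells for the full recording period, with and without blocker. Look for growing outward rectification, instantaneous activation, absent tails and sag above about +90 mV, although sag need not appear. Then restore external chloride, keeping free divalents unchanged and allowing for junction potentials. A larger outward current exposes remaining anion conductance.

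Maintain pipette ionic strength near 150 mM, since lower values strengthen activation. When nothing must be delivered internally, amphotericin perforated patch offers a way to avoid the blocker.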